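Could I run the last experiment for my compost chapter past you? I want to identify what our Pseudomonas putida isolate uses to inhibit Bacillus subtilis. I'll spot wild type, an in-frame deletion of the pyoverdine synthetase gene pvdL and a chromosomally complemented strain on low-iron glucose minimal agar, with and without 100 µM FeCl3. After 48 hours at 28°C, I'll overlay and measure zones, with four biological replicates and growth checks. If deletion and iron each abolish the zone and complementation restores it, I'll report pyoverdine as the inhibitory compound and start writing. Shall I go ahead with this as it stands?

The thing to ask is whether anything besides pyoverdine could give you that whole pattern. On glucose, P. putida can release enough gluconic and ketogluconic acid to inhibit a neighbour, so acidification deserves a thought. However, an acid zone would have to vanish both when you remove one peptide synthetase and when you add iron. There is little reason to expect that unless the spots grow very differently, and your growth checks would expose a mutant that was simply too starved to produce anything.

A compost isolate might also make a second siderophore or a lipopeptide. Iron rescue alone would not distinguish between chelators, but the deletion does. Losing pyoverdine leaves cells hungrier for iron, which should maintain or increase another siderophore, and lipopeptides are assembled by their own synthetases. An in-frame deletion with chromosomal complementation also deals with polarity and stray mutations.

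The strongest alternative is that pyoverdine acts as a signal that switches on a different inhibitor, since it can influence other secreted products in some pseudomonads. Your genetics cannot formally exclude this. Does the iron treatment help? It doesn't, because iron shuts down the same pathway that the deletion breaks, so anything depending on that pathway would vanish both times and return with complementation. Pyoverdine is a plausible inhibitor, but your expected pattern would appear even if it contributed almost nothing to the zone.

As it stands, then, the experiment supports only the claim that inhibition needs pvdL and low iron. Since you want the compound's identity, add purified pyoverdine on the same agar, at doses spanning what the wild type makes, with iron-loaded and solvent controls. Name it only if realistic amounts reproduce the zone. A faint effect would leave the inhibitor unidentified, and finding it would mean following the activity through fractionation.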